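Yeast can lose about nine-tenths of Pex7, a carrier that takes proteins into peroxisomes, and still deliver cargo normally. With so much to spare, a transport mutant can look healthy until the carrier is made scarce.

Worms that release very little neurotransmitter can still give normal peaks of muscle calcium, probably because the muscle becomes more excitable. Prolonged stimulation exposes them, as their signal fades early. The mechanisms differ, but each readout stays high while the process behind it is impaired.

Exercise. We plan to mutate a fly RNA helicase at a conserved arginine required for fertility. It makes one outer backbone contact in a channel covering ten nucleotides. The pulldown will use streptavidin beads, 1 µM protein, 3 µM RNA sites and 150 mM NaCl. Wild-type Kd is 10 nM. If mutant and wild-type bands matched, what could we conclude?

Solution. One component is supplied in surplus, which can cover for a weakness elsewhere. RNA resembles the spare carrier, and band strength the calcium peak. Even at a Kd of 100 nM, about 95% of the protein would bind, so declaring the fertility defect unrelated to RNA affinity would be unjustified.

We could conclude only that binding persists. An extended, high-affinity channel can lose one biologically important contact and still give a strong band, probably thanks to its other contacts and saturating reagents. Findings with the helicase UPF1 vary between labs, so test the fly protein directly. Titrate both versions from 1 nM to 1 µM against trace RNA, and compare gel-shift midpoints.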